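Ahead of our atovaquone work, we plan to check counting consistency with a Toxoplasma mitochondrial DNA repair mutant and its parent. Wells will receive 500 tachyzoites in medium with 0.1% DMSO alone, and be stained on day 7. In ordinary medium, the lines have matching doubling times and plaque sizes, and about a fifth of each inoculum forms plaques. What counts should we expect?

Solvent toxicity is the usual worry, but parasites and fibroblasts tolerate 0.1% DMSO well.

More interesting is that a mutant will be read on the standard day. Fixed deadlines undercount whatever develops late, provided that something actually slows it. Atovaquone can do that to repair mutants, leaving survivors without plaques at day 7, so that they seem dead.

Your wells contain no atovaquone, and without it your mutant keeps pace with its parent. Nothing here should hold its plaques back.

Expect roughly 100 plaques per well for each line, with ordinary counting scatter. Leave the plates undisturbed, fix with methanol on day 7, stain with crystal violet, and count as you normally would.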